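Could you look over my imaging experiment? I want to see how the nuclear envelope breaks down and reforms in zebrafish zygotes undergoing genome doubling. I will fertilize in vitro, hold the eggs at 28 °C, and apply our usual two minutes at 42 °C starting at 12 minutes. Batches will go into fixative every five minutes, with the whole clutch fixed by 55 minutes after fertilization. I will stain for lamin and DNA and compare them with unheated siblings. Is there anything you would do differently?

People usually take their laboratory's established shock time, which can be a weakness when the embryos must go on to develop. Among tetraploids selected for a stall followed by normal cleavage, more look normal at one day after a shock at 18 minutes than at 12. If you needed day-old embryos, I would have you compare those times in split clutches, as we can't yet say that 18 gives more per egg.

Your entire clutch, though, will be in fixative within the hour. Nuclear envelope cycles continue with either shock time, and how the embryos would have looked the next day has no effect on your supply of specimens. A comparison of survival would use up eggs without helping to answer your question.

Time each clutch from activation, set aside the unheated siblings, and shock the rest together. Fix treated and control batches at the same ages, stain them side by side, and score the envelopes against the state of the DNA. Go ahead with your 12-minute start.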